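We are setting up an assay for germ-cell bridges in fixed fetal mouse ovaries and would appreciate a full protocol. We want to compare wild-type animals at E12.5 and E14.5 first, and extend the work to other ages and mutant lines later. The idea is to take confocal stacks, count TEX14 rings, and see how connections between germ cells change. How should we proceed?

The essential change is to count RacGAP rings as well. In fixed wild-type C57BL/6 ovaries, TEX14 labels about half of them at E12.5 and about 90% at E14.5. Requiring TEX14 halves the early count and produces a rise that RacGAP does not show.

1. Co-stain RacGAP, TEX14 and the germ-cell marker VASA. Use identical settings across groups.

2. Acquire stacks with 0.5 µm z-steps, and select three optical sections 10 µm apart.

3. Count RacGAP-positive rings, TEX14-positive rings and germ cells separately. Include only rings between germ cells, and apply one rule for partial TEX14 labeling throughout.

4. Divide each ring total by the germ-cell total. Then divide double-positive rings by all RacGAP rings to get the share carrying TEX14.

5. Confirm that wild-type E12.5 and E14.5 controls give shares near half and 90%. If either is far off, check staining and staging first. Weak RacGAP staining can conceal the discrepancy.

6. Other ages, genotypes, strains or antibodies may behave differently, so co-stain a few ovaries per new group alongside those controls. High, similar shares mean TEX14 is adequate for comparing ring numbers. Low or unequal shares call for both counts.

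7. Use membrane staining or electron microscopy for Tex14-null ovaries, where many cells stay joined despite few rings. Do the same around E17.5, when wild-type bridges detach and leave wider openings.

When writing up, call rings without TEX14 "RacGAP-only rings." They could be young bridges or short-lived midbodies, and these steps cannot distinguish the two. The procedure has also never been compared with a direct measure of connectivity, so do not treat RacGAP as the truer number.

For your first comparison, report both counts and the share at each age, and draw no conclusion about changing connectivity from either count alone.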